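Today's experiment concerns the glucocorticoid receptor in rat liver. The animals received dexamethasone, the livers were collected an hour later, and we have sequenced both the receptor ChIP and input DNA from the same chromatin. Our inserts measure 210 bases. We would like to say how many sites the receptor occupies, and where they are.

You probably expect input to remove false peaks. In MACS2 it can also multiply your calls severalfold, probably because patchy input understates the background. Evidence on how often is limited, so check. Call twice, with and without input, holding `--nomodel --extsize 210 -q 0.05` constant. Now look only at the peaks that input added. Do they rise above neighboring ChIP coverage? Are they richer in the receptor's motif than matched random regions? If so, keep the input. If not, use the other list, dropping sites where input obviously piles up too.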